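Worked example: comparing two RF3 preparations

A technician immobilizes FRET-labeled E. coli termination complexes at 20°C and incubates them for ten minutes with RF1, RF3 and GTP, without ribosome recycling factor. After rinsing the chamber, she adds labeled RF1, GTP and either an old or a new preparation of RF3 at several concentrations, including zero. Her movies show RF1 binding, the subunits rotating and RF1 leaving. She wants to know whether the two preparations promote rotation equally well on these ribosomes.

The first thing to establish is whether the timed ribosomes still carry a peptide. Those that do must pass through a slow activation step before rotating, which takes about 30 s at 20°C with very short peptides, regardless of RF3. Rebinding times seriously underestimate that first wait.

Here, however, the ribosomes spent ten minutes with release factors before recording began. They have already terminated and become activated, so the filmed events are rebindings, and the question concerns those same events. The ordinary analysis is correct.

For each preparation, pool the intervals from RF1 binding to rotation at each concentration and fit their means to

τ = (K + [RF3])/(k0·K + k3·[RF3]).

K is the dissociation constant of RF3, k0 is the rotation rate without it, and k3 is the rate with it bound. As a guide, k0 should be about 0.03 to 0.08 per second and k3 about 3 per second. Compare K and k3 between the preparations, allowing for their uncertainties. No activation term or further experiment on peptide-bearing ribosomes is needed.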